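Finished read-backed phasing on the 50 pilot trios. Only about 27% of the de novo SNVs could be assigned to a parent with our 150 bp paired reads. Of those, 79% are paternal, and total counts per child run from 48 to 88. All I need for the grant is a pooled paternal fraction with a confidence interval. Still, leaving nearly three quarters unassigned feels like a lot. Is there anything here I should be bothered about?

No, this all looks normal. Short reads can only phase a mutation when an informative heterozygous site lies on the same read or pair, so 27% is about what you should get. A paternal fraction of 79% agrees with the usual 75 to 80%, and 48 to 88 mutations per child is reasonable given sampling noise and differing parental ages.

The unassigned calls mainly cost you precision. Phasing depends on nearby inherited variation, which has little to do with which parent the mutation came from, so the phased subset should be representative enough for your purpose.

You probably have around 900 phased mutations, which would give a 95% interval of roughly 76 to 82%. For the exact figure, divide total paternal by total phased calls, then bootstrap by resampling whole trios 10,000 times and taking the 2.5th and 97.5th percentiles. That allows for differences between families. A Wilson interval is a quick alternative, though it may be slightly narrower.

In the grant, give the number phased and the total called alongside the estimate, and mention the mean parental ages so reviewers can compare it with other cohorts. Long reads would be worth considering if you later want precise estimates for each child, but you have enough for this.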